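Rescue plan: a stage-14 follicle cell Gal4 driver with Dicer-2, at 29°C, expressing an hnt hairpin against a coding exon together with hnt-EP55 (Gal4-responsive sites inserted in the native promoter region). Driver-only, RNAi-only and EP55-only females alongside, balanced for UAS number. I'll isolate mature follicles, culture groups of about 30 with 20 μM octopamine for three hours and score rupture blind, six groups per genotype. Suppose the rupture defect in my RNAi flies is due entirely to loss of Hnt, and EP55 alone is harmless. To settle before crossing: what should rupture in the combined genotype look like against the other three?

I'll follow the extra Hnt from its source. Gal4 binds EP55 and drives the native gene, so the extra message contains the very coding exon my hairpin targets. Once exported, it can be translated or sliced, and RISC cannot distinguish it from the ordinary transcript. Only the surviving fraction makes the protein that enters the nucleus and prepares the follicle to respond to octopamine and rupture.

Could extra transcription outrun the silencing? If knockdown leaves roughly 5–10% of the message, I'd need something like a five- to tenfold boost to reach half the normal level. That is possible, but the conditions are against it. The same driver turns on hairpin and target together, 29°C strengthens both, Dicer-2 boosts silencing, and each loaded RISC cuts repeatedly. Stage 14 also leaves little time for protein to accumulate. Most of the extra message should be lost before it does any good.

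Could Gal4 dilution weaken the hairpin and mimic rescue? With UAS number balanced, it shouldn't. Isolation and scoring then treat all genotypes alike, so the final percentage should reflect the continuing shortage of Hnt.

I therefore expect the combined genotype to rupture poorly, close to RNAi-only or slightly above it, and well below driver-only and EP55-only, even though the defect is entirely on-target. Failed rescue would say nothing about specificity. I'd cross instead to a UAS-hnt recoded across the hairpin's target, or use a UTR hairpin with a cDNA lacking that UTR, and stain stage-14 follicle cells to confirm that Hnt returns.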